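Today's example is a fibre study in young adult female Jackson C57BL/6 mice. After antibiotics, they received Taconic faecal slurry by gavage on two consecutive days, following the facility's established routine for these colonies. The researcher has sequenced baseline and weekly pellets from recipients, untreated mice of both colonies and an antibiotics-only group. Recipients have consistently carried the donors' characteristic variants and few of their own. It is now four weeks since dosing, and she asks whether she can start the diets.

She can, and I want you to see why. Gavage causes a scheduling problem when the experiment begins within a few days. The donor community takes about a week to assemble, so a diet introduced on day three acts on something unfinished. With that deadline, you would pair each recipient with a Taconic female and expect a donor-like community in roughly a day.

Now look at her calendar. Four weeks have passed. Sharing a cage mainly buys speed, and the two routes lead to similar stool communities later, so she has no reason to change course.

Let us walk through the routine sign-off. First, she defines markers using the untreated animals. For each variant, she adds the log2 fold change in abundance, donor colony over recipient colony, to the log2 ratio of prevalence. With an adjusted differential-abundance P below 0.05, a score above 4 marks a donor variant and a score below minus 4 marks a native one.

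Second, she records both counts for every recipient. She wants donor markers near donor levels and few native markers, which is the pattern she already has. Because this evidence identifies the bacteria, simple regrowth cannot explain it, as it could a normal total count.

Third, she compares unweighted UniFrac distances to both colonies sampled at the same time, using the antibiotics-only mice to see what recovery alone produces. She examines the distances themselves, since a nonsignificant test does not prove equivalence.

Fourth, she takes a starting pellet, randomises cages to the diets and begins feeding, handling all groups alike.

Finally, she keeps sampling weekly, watching the control-diet group for any drift towards the original community.

If she ever reversed donors and recipients, that would need its own pilot. For this direction and this schedule, ordinary gavage has done the job.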